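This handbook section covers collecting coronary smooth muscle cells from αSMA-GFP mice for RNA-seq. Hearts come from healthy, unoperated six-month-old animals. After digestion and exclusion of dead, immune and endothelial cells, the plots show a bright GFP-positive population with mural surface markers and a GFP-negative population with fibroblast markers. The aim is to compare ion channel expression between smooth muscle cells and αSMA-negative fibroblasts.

These hearts are uninjured, so αSMA expression has long been steady. GFP misses most αSMA-positive fibroblasts when the marker is just switching on, as at four days after infarction, which calls for antibody sorting or a later harvest. No such switch is underway here.

1. Set the GFP threshold with a nontransgenic heart, because cardiac digests autofluoresce.
2. Sort live cells on GFP and surface markers as usual, because the reporter has had months to accumulate.
3. Run the routine αSMA and Acta2 checks to confirm each fraction's identity, and then sequence.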